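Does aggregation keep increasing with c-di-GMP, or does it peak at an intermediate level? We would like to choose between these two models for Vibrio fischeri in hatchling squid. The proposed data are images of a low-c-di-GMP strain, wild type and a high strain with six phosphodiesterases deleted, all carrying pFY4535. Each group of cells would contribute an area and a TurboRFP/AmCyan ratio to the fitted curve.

Ordinarily one would regress area on ratio, but here that can manufacture a peak. Write the observed area for strain s as

A_sensor(s) = A_plain(s) × D(s),

where D is the effect of carrying the sensor. The curve keeps its shape only if D is the same across strains. For the high strain, D is well below one: pFY4535 yields small, diffuse groups, although its GFP-labeled aggregates exceed the low strain's. The curve is thus pulled down exactly where the two models disagree.

Sensor images supply only the product, so A_plain needs its own measurement. Give separate squid the same dose of each strain carrying constitutive GFP on pVSV102. Record areas and counts at 3 hours, retaining zeros.

The horizontal axis is affected too, because a ratio from abnormal groups may not describe normal aggregates. Keep host ratios only for strains whose morphology matches the reference, and omit the high strain's.

That leaves no high-end host value for the intended fit. Instead, rank the strains with the sensor in seawater, plot GFP areas against that rank, and judge the rise or peak as a comparison among strains.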